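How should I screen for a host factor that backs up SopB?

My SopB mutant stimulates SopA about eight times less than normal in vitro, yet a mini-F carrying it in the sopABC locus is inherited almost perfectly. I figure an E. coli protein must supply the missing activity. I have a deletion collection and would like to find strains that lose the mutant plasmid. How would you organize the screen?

Most people would first transform the collection, perhaps after trying a constitutive promoter to exclude compensation through autoregulation. However, making Sop proteins beside sopC can mask a serious defect with either promoter. Your result does not yet imply a backup factor.

Test that premise first. Delete sopAB and any killing system from mini-F, leaving sopC, and provide the entire operon from a compatible low-copy plasmid. Include empty vector, and set expression so that wild type gives full stability. Selecting only for the supplier, measure the fraction F retaining mini-F over n generations, then compare alleles using L = 1 − (Fₙ/F₀)^(1/n). Sample early, since an apparently stable mutant may now disappear hundreds of times faster than wild type. Few alleles have been examined this way, so yours could differ.

If loss jumps despite comparable protein levels, copy number, DNA binding, SopA binding and self-association, the weak stimulation probably does impair partition. Report both arrangements. Host factors remain possible, but you would want independent evidence before committing to a screen.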